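How much does normal performance at rest prove? Mice with a defective stress-response protein develop well when given a normal transgene. Nevertheless, they can die from a disturbance of protein folding that is ordinarily survivable. The transgene probably makes enough protein for development and too little for an emergency.

In the heart, some patches of atrial muscle give healthy voltages during slow pacing, but weak signals and sluggish conduction at high rates. A slow map therefore overlooks them. The mechanisms differ, but each defect appears only when demand rises.

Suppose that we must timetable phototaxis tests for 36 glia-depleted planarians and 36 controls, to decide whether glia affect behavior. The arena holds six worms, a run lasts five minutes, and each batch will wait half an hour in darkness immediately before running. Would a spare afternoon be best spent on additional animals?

Every observation here is made at low demand, and replication cannot reveal a large effect that the conditions keep small. The dark wait corresponds to slow pacing or the unstressed mouse, and the depleted nervous system to the vulnerable tissue. More worms would yield a more precise underestimate of what glia contribute.

Spend the afternoon on second runs. Depleted worms that trail only slightly when rested can be delayed or fail after sustained stimulation, possibly because transmitters or waste accumulate. Follow each baseline with 20 minutes of shaking at 50 to 100 rpm under direct light. Unlike a paced heart, the worm is measured after the load ends, and its recovery time is unknown. Therefore omit the dark wait before retesting, and stagger batches so that each finds the arena free. Finally, subtract the controls' change from the knockdowns' change, allowing for batches and repeated measurements.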